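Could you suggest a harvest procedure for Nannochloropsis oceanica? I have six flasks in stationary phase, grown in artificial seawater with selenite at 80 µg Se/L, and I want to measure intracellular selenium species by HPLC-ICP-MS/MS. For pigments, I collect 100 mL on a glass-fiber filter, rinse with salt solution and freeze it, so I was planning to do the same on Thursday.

Switch to centrifugation and wash with phosphate. Salt solution alone leaves surface-bound selenite that you would count as intracellular, and filters can retain several times more selenite than pellets, even after phosphate washing.

1. Make 25 mM sodium phosphate in 0.6 M NaCl with 2.4 mM NaHCO₃, adjust to pH 7.5 and put it on ice. Leave out calcium and magnesium, which can precipitate phosphate.
2. Collect the cells at 5,700 × g for 20 minutes at 4 °C.
3. Resuspend in the wash, spin cold at 3,800 × g for 10 minutes and discard the liquid. Do this three times, always with phosphate.
4. Freeze the pellet straight away in liquid nitrogen.

These settings may need adjusting for Nannochloropsis. Before Thursday, give portions of one pooled culture one, two or three washes, with or without phosphate, and analyze the extracts per cell. If selenite is still dropping, try a fourth wash. If organic peaks drop too, suspect leakage or lost cells and adjust salinity or spin force.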